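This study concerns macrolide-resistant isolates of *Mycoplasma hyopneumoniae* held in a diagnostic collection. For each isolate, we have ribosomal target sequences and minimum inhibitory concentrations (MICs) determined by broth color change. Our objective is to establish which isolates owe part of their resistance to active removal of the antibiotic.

We will use reserpine at 5 µg/mL, because the conventional 20 µg/mL suppresses this organism's growth and could make delayed acidification look like efflux inhibition. The lower dose can still reveal shifts of several hundredfold. As tolerance evidence is limited, each isolate's reserpine-only control must turn together with its solvent control, and representative strains must give overlapping daily colony counts through 96 hours. Any lag will prompt retesting at lower doses. Only then will we calculate MIC without reserpine divided by MIC with reserpine, treating reproducible values of at least four as support for efflux.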